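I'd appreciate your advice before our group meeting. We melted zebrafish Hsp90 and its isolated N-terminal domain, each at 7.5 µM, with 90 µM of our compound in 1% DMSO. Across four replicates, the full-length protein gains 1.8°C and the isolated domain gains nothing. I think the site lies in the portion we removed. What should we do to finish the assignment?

Repeat the plate with 90 µM CHAPS on both proteins, keeping 1% DMSO throughout. A detergent can reproduce a small, domain-dependent gain like yours, so truncation alone proves too little. Subtract the vehicle values and compare. If CHAPS tracks your compound, the melts cannot demonstrate specificity. It could instead depress Tm, and other groups' results vary, so see how much yours moves and in which direction. Next, run an independent binding titration. Make the assignment only if that saturates with believable stoichiometry and agrees with the truncation.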